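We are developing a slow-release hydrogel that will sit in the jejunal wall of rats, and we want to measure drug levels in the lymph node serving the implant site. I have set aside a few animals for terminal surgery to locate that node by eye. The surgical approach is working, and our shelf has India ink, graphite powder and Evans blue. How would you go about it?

I would order Chinese calligraphy ink, preferably AMI. In the mouse gut wall, 10 µl placed subserosally remains compact yet reaches the node in seconds. India ink and graphite also remain compact but show no drainage, while 2% Evans or Chicago blue spreads enough to implicate neighboring nodes. Those are qualitative mouse observations, so confirm the ink and volume in a rat ileum, looking for a tight spot and a blackened vessel and node within a minute. If it passes, inject your intended implant site in another rat and follow the vessel to the node you should sample.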